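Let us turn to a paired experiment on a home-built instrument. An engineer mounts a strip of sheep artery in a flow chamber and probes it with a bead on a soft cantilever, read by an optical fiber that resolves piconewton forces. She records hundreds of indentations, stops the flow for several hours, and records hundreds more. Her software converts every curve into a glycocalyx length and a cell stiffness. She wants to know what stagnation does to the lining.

You might subtract the average before from the average after. But imagine that some cells lose their coat entirely while the others keep all of theirs. A naked cell often gets stiffer as you press, and a brush model explains that by inventing a short coat on a hard cell. Her averages would announce thinning and stiffening, though neither happened. Pairing cannot fix this, and neither can a better sensor, because the error arises when the model meets patchy tissue.

So she sorts first. She plots log length against log modulus at deep indentation and fits a mixture of two Gaussians. The long, soft cloud represents covered sites, and the short, stiff cloud represents sites with no detectable brush. At each time she asks two questions. What fraction is covered? And what is the geometric mean length within that fraction alone?

This approach has had little validation, and two Gaussians will always give two groups. She should therefore digest a spare strip partially with hyaluronidase. Points should change clouds while the centers stay roughly still.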